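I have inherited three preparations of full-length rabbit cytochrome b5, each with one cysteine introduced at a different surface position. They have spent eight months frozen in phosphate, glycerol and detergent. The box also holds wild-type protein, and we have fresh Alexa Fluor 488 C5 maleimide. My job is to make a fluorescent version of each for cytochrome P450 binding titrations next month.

That buffer has no reductant, so some preparations may be disulfide dimers by now. I would normally trust TCEP, but a b5 dimer can resist it and need 10 mM DTT, for unknown reasons. Each variant therefore gets a nonreducing gel before any dye: untreated, TCEP, and 10 mM DTT for 30 minutes at room temperature. I will adjust until I see essentially all monomer.

Then I will reduce the batches, desalt thoroughly so DTT cannot consume the maleimide, and label at once with fivefold dye for two hours at room temperature, pH 7.4. Wild type has no cysteine and should stay nearly unlabeled alongside.

After removing free dye, I want about one dye per protein, using heme-corrected A493 divided by 72,000 M⁻¹ cm⁻¹ and path length for dye concentration. Low incorporation sends me back to reduction and desalting. Going overnight would label lysines, and that probe could still titrate convincingly with P450. I will book tryptic mapping by tandem MS now, searching cysteine, lysine and the amino terminus for +698.099 and +716.110 Da.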